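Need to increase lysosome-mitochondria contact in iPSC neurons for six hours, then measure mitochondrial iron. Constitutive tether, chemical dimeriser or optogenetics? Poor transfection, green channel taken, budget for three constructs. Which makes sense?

I'd use a chemical dimeriser delivered by lentivirus. It gives you a defined start, lasts six hours and avoids transfection. Choose FKBP with the FRB T2098L variant and the rapalog AP21967, since rapamycin's inhibition of mTOR would alter lysosomes and iron handling.

Your three constructs would be:

1. A lysosomal anchor, LAMP1 or TMEM192, with cytosol-facing FKBP and a blue fluorescent protein.
2. An outer mitochondrial membrane anchor with FRB and HaloTag, labelled in far red.
3. The same mitochondrial construct without FRB, to control for drug and expression.

Transduce one to two weeks ahead, try 100 to 500 nM rapalog, and use the lowest dose that increases contact without clumping organelles. Include vehicle controls, and treat the tether as effectively irreversible.

This leaves red free for RPA, which is quenched by mitochondrial ferrous iron (Mito-FerroGreen would clash with your green channel). RPA loading depends on membrane potential, so check TMRM in sister wells and confirm that a permeant iron chelator restores the signal. Pilot that readout before ordering anything.

Optogenetics is better if you need reversibility or local control, but six hours of blue light risks oxidative stress, and imaging green can activate it. A constitutive tether suits chronic questions, although a doxycycline-inducible version is a useful fallback if co-transduction is poor.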